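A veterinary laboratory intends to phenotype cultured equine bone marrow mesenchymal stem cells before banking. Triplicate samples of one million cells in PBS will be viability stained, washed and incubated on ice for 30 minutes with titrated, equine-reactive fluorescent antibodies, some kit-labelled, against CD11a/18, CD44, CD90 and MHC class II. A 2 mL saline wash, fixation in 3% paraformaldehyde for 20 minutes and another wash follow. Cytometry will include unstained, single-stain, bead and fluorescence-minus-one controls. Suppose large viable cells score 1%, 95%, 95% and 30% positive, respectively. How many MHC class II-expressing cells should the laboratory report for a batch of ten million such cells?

I picture a cell being lifted from culture, suspended in PBS, stained for viability and chilled with antibodies for half an hour. Could it change its MHC class II display along the way? Induction takes many hours of signalling and synthesis, while ice largely stops internalisation. The cell is then washed and fixed with antibody already bound, so fixation has little chance to hide the epitope. It should reach the cytometer with essentially the phenotype it had at harvest.

Could antibodies, particularly the kit-labelled ones, simply stick to its surface? Fluorescence-minus-one controls would not reveal that. However, the same cells encounter the CD11a/18 antibody and only 1% score positive, far short of the general stickiness needed to explain 30%. Dead cells, the usual offenders, are excluded, and the antibodies are titrated and equine-reactive. A fault confined to the class II conjugate remains possible, but nothing here suggests one.

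I also have no biological reason to reject the result. Although these stem cells are conventionally described as class II negative, equine marrow cultures vary considerably in expression. With 95% positive for CD44 and CD90 and only 1% carrying the leucocyte marker, most of the positive cells must belong to the stromal population.

I would report about three million MHC class II-expressing cells, calculated as 30% of ten million large viable cells, and specify that this describes surface expression at the passage tested before banking.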